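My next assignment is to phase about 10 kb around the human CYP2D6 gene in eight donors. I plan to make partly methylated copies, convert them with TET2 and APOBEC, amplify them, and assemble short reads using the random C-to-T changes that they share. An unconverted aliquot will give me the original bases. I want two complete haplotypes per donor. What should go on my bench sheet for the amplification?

I need to write 5-methyl-dCTP on the sheet twice. It goes into the initial copying at 1:1 with dCTP to create the pattern, and into the PCR after conversion to get product. Leaving it out there looks economical, but 10 kb converted templates amplify poorly or not at all on standard dNTPs. With it they amplify efficiently, and normal pairing with G keeps my marks intact.

I'll need nested primers whose sites largely withstand conversion on one strand, plus a long-range enzyme that tolerates uracil and the modified nucleotide. For the second mixture, 1:1 is just my first guess.

The effect is unexplained and rests on a passing observation at one locus, so I can't assume how much I'll gain at mine. One donor's converted DNA will go into paired tubes, with and without the additive, at equal total cytosine nucleotide and magnesium and on the same cycling program. If neither gives a band, I'll check template, primers and enzyme. If the additive gives more full-length product on the gel, all eight donors get it. If ordinary dNTPs match or beat it, I'll use those.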